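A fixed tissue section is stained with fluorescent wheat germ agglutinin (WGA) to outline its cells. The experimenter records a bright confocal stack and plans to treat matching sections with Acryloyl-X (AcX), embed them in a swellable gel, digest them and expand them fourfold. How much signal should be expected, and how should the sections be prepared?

Suppose a volume V holds N labels. A fraction R survives processing, and linear expansion by E spreads it through VE³. Therefore,

expanded mean intensity = original mean intensity × R/E³.

Dividing by 64 assumes R = 1. But AcX anchors through amines, and WGA has few lysines, so much of it apparently washes out. Neither bright staining nor the roughly 50% retention of antibodies predicts what remains.

The pattern therefore needs a carrier with its own anchors. Use this sequence from the outset, washing between incubations and treating the amounts as unvalidated starting points.

1. Permeabilize mildly and apply biotinylated WGA at 5–20 µg/mL overnight.
2. Apply acrylamide-modified streptavidin at 10–20 µg/mL overnight, avoiding free biotin. It will copolymerize with the gel.
3. Anchor with AcX, gel, digest and wash out the protease.
4. Apply a biotin-coupled fluorophore at 1 µM overnight, wash and expand.

Evidence for the loss is qualitative, and results differ between labs. Check with a pilot that includes direct-label and no-WGA sections, and choose exposures after expansion.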